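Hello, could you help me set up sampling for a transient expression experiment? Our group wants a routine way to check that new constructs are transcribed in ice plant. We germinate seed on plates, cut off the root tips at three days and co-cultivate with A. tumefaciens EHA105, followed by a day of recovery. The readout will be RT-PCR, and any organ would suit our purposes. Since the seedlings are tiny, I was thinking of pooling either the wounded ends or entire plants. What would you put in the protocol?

Write cotyledons into the protocol as the tissue to collect. They are where this strain mostly expresses in young ice plant. Wounded roots give no visible GUS signal, so they invite false negatives, and entire plants probably add RNA without adding much transgene message. Keep the cut, which improves the transformation rate although it does not mark the expressing tissue.

1. Continue infecting at three days, since week-old seedlings respond poorly. Induce the bacteria in acidic AB-MES with 200 µM acetosyringone and co-cultivate for two days.
2. Give a companion batch intron-containing GUS and stain it whole. Support for the cotyledon pattern is narrow, so repeat this check whenever you change strain or delivery method.
3. Weigh spare cotyledon pairs and pool n = target mass / mass per pair, within your column's limit. Expect roughly three in four seedlings to supply expressing cotyledons.
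4. After recovery, detach, blot and promptly freeze the cotyledons alone.
5. Run reference-transcript, no-RT and plasmid controls. Consult the stained seedlings before rejecting any construct.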